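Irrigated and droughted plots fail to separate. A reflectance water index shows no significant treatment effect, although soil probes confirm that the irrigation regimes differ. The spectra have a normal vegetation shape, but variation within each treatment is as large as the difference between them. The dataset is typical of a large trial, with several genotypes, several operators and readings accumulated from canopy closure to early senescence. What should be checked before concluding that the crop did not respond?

Check first whether growth stage and measurement date are swamping the treatment. From canopy closure to senescence, changes in leaf area can move a water index more than irrigation does. Plot the index against date by treatment, then compare treatments within each date and genotype. A gap that opens as the soil dries means pooling hid the response.

If the picture remains unclear, work through these in order.

1. Check the model. Fit treatment, date, genotype and their interactions, with block and plot as random effects, plus main plot if irrigation was applied in strips. Account for flowering date if maturity varies widely.

2. Look for operator and instrument effects. Plot residuals by person and device, since height, viewing angle and position over the row change how much soil is seen. Steps between operators can be modeled, provided each measured both treatments. Spectrometers with different optics can give offset 970 nm indices despite white referencing, so if several were used, compare treatments within each, or correct to one scale using simultaneous scans of the same plots.

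3. Examine timing and light. Trends with time of day or time since the white reference suggest diurnal change or drift. Exclude scans under changing cloud or on wet foliage, using the same rule for both treatments.

4. Inspect the index bands. A normal overall shape can conceal noise near 970 nm, where silicon detectors are weak. Average over 5 to 10 nm, and try a 1240 nm index if available.

5. Confirm that the plants were stressed. Roots may reach water below the probes, and stomatal closure can conserve leaf water while growth suffers.

The most useful follow-up is one clear day with one operator and one instrument, within two hours of solar noon. Alternate between treatments on a few genotypes, taking four or five scans per plot at fixed height and a white reference every ten minutes. Measure canopy temperature and leaf water potential alongside.

Warmer canopies or lower water potentials under drought would mean the index missed a real response. If those, biomass and yield all match, with narrow confidence intervals, little response is a fair conclusion.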